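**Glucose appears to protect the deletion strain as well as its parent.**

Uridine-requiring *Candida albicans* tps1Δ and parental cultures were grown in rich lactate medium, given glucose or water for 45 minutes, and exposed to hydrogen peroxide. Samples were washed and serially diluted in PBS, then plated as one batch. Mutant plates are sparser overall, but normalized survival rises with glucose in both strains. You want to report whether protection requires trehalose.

A plate count includes only cells that survived the handling as well as the challenge. This mutant loses viability in PBS within 20 minutes, seemingly through hypoosmotic shock. Normalization removes the loss only when it is equal in stressed and unstressed samples, so withhold your conclusion.

1. Check recovery first. Hold each strain, from each treatment, in PBS, growth medium and 1 M sorbitol for as long as your batch takes. Plate, and express counts relative to medium.
2. Unless it recovers poorly, adopt sterile 1 M sorbitol for all quenches, washes and dilutions of both strains. Plate promptly.
3. Switch to marker-matched prototrophs, since trehalose is made from UDP-glucose and a uridine requirement could interfere.
4. Find a lower peroxide dose for the mutant that leaves room for survival to rise or fall. Keep it identical with and without glucose.
5. Assay trehalose before and after peroxide, because the parent may accumulate it only under stress.

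Glucose may now leave the mutant unprotected or even more sensitive. Since several things have changed, do not credit the diluent alone.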